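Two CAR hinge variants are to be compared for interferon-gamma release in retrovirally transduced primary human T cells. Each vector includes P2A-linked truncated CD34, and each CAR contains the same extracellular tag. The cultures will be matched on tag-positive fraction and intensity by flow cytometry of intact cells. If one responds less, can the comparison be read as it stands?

The tag sits within the receptor, and the answer follows from that. P2A yields CD34 and CAR as separate proteins, so their amounts can diverge, as they do for one poorly expressed CD8-hinge peptide CAR in such cells. Matching CD34 can therefore conceal missing receptor.

Tag signal, however, comes from surface CAR itself. The positive fraction counts receptor-bearing cells, and intensity reflects receptor per cell. With both matched, equal cell numbers supply comparable surface CAR, and an absent receptor could not pass unnoticed. Plate the tag-matched cultures and compare their responses as planned.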